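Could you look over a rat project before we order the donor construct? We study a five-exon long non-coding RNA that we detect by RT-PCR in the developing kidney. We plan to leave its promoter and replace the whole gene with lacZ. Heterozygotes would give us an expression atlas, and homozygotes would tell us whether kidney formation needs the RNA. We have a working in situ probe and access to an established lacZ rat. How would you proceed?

Move the start of the replacement to exon 2 for the atlas, keeping exon 1 and the first intron. A whole-gene replacement can produce the knockout phenotype yet fail to stain despite retaining the promoter. Mouse Hotair behaves this way, while its exon 2 allele reports faithfully. Lost regulatory or splicing elements are a plausible but untested cause. The evidence comes from one locus, and many exon 1 reporters work, so this is a precaution that you should test in your rats.

1. Build the full deletion as well, because the RNA retained in the exon 2 allele might still function. Compare the two lines' phenotypes. If a neighboring gene may share the promoter, that is another reason to favor exon 2.

2. Give lacZ its own start codon and Kozak consensus in each construct.

3. Map the breakpoints in the finished lines and in any line you borrow. Trace any published image to its exact allele. Expect little staining from a design that matches a failed reporter, and regard new designs as unvalidated even if the kidneys are abnormal.

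4. Before planning atlas figures, stain about five heterozygotes per line for up to 24 hours, beside wild-type littermates and your established lacZ rat. Start around day 14, roughly equivalent to mouse day 12.5, and expose the kidneys so that the stain reaches them. Include "no specific staining" among the possible scores.

5. Use your probe on wild types of the same stage. If the patterns agree, begin the atlas. If the RNA is present and the positive control stains but heterozygotes are blank, suspect the allele. If the RNA is also absent, try other ages or inducing conditions.

Should the full deletion prove blank, keep it for phenotyping, and build the atlas from in situ hybridization or the validated exon 2 line.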